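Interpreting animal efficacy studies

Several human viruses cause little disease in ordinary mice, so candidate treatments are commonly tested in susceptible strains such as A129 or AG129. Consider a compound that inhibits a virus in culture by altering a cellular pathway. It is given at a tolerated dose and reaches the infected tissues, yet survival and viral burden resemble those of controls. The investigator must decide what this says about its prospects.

A quick verdict of "ineffective" would attribute to the compound a failure that may belong to the mouse. These strains are susceptible because they lack interferon receptors. Cellular pathways are interconnected, so a drug with no obvious link to interferon may lose some or all of its activity in them.

The two explanations are separated in primary cells, ideally before animals are dosed. Macrophages from the deficient strain and from wild-type mice are infected in parallel and given vehicle or a nontoxic drug concentration. Because the genotypes support different amounts of replication, inhibition is calculated within each as log10(vehicle titer / treated titer). An interaction test then compares the two effects. Wild-type titers must be high enough for a decrease to be measurable.

When inhibition survives the loss of the receptors, the animal result gains credibility. When it appears only in wild-type cells, that result may be a false negative, which warrants further testing but not advancement.

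The principle rests on narrow evidence, and receptor blockade or matched knockouts are needed to distinguish interferon dependence from other strain differences.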